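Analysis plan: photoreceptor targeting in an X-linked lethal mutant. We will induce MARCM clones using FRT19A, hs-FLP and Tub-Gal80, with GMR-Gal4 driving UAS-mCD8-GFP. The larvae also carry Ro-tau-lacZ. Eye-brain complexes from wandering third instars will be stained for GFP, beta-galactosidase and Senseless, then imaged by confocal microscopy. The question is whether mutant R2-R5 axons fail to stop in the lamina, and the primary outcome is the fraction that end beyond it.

GMR-Gal4 is also active in Bolwig's nerve, the larval optic nerve, which should be expected to express GFP despite Tub-Gal80. Even a clone-free preparation should therefore show one bundle running through the optic stalk and past the lamina. Counting every green projection would add one false overshoot per hemisphere, a large error with sparse clones. We will proceed as follows.

1. We will first image unshocked larvae of the full MARCM genotype, expecting the nerve but no labeled retinal growth cones. GFP-negative larvae would reveal only autofluorescence. This control also confirms the pattern in our stocks, since the evidence is limited and qualitative and the mechanism is untested.
2. In every stack, we will identify the nerve before scoring and exclude it from all counts. It comes from near the mouth hooks, crosses the eye-antennal disc without cell bodies there, follows the stalk and ends in the larval optic neuropil. If it is missing, we will check for dissection damage, shallow imaging or a missing driver or reporter.
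3. We will keep clones sparse and image the whole disc, stalk and lobe. An axon will count only if it traces to a GFP-positive cell body in the disc.
4. We will identify R8 by nuclear Senseless and R2-R5 by Ro-tau-lacZ. The latter also labels Bolwig's nerve, so double labeling beyond the lamina will not by itself establish mistargeting.
5. We will divide traced R2-R5 axons ending beyond the lamina by all traced R2-R5 axons, and compare this fraction with identically scored wild-type clones. A few R2-R5 axons near the nerve enter the medulla even in wild type.

As a final check, preparations without labeled disc cells must yield zero scored axons. We will suspect missing Gal80 if the entire photoreceptor field is green, but never because of the nerve alone.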